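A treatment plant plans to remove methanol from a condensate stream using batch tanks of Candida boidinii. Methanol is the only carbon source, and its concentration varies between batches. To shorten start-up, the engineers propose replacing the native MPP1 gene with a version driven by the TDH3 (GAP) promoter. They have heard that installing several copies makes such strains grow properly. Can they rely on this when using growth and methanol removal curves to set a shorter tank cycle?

Most people would first insert one cassette, check growth on glucose, and keep extra copies in reserve. That strain can look perfectly healthy, yet it does not grow on methanol at all. One TDH3-driven copy delivers too little Mpp1, and transcripts for alcohol oxidase and dihydroxyacetone synthase decline.

Adding copies is a sound remedy in Komagataella phaffii, where two GAP-driven copies of MIT1 restore normal growth. In C. boidinii it is only a partial one. Three copies yield slow growth and less activator transcript than the induced native promoter provides. Nor do they bring back the usual dependence of dihydroxyacetone synthase expression on methanol concentration, with its maximum near 0.1%. Duplicating the native-promoter gene is no shortcut either, as a second copy lowers target transcripts and slows growth slightly.

Any engineered candidate should be assessed as follows.

1. Choose two or three independent clones and verify their copy number, so that performance can be tied to gene dose.
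2. Prepare these and a control carrying one native-promoter copy from matching precultures.
3. Inoculate at equal density, with methanol as the sole carbon source, at the concentrations the tanks will receive.
4. Follow growth and residual methanol for several days. Compare the time needed to reach the discharge limit, since that sets the cycle.
5. If the candidate lags, add one copy and test again. If it still lags, return to the native promoter.

Adding a TDH3-driven copy while leaving native MPP1 intact is a different design, which might or might not hasten start-up. It can be put through the same five steps.

For these tanks, the engineers should reject the replacement, retain one MPP1 copy under its own promoter, and set the cycle from that strain's removal curves.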